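Single-molecule tracking is meant to reveal how long a motor protein stays on its track. Attaching a long DNA molecule adds negligible drag, yet can lengthen the observed runs. The cargo probably keeps a detached motor nearby long enough to rebind. In general, showing that an attachment is harmless in one respect leaves its other effects open.

Exercise

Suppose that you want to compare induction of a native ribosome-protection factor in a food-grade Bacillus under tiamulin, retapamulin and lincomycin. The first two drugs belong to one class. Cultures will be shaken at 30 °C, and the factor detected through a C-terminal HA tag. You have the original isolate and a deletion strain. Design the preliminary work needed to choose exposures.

Solution

A protein with something attached must perform in several settings, and the added bulk or charge could alter its binding in any of them. The tag corresponds to the DNA, and checking a single drug to calculating only the drag. The analogy supplies no direction or size, however, because a short tag would more plausibly hinder a contact than slow diffusion.

In Bacillus subtilis, a terminal tag can cost eightfold in retapamulin resistance and nothing in tiamulin resistance, for reasons that remain unclear. Suspect something similar here, since an unnoticed loss could turn an inducing dose into an inhibitory one and reverse your ranking of the drugs.

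Measure minimum inhibitory concentrations (MICs) for the isolate, tagged strain and deletion strain together on all three drugs. Use twofold dilutions spanning the deletion strain's MIC to twice the isolate's. Reduced resistance is acceptable if protection remains clear on every drug. Eightfold above the deletion strain is a rough guide, not a validated cutoff. Finally, set each dose series from the tagged strain's MIC, and select exposures using both growth curves and blots.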